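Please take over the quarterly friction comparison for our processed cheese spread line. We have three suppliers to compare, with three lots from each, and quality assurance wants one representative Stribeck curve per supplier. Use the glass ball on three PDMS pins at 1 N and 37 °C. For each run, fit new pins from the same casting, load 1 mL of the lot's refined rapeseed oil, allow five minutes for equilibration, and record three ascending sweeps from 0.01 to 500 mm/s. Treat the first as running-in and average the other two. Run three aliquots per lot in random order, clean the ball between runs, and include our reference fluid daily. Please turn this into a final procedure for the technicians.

My main concern is whether anything besides the oil could vary systematically between suppliers. The pins are the obvious candidate, since PDMS stiffness and surface finish strongly affect low-speed friction. But they all come from one casting and are replaced every run, so the remaining variation should appear as scatter among aliquots. Refined rapeseed oil swells PDMS very little, and every set gets the same brief exposure, so I doubt uptake could create a ranking.

The ball is reused and could carry a film from one oil to the next. Cleaning addresses that, random order keeps any residue from consistently favouring one supplier, and the daily reference should reveal drift. Temperature matters through viscosity, but five minutes ought to suffice for 1 mL in a holder at 37 °C, especially with a discarded sweep to follow.

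I would hesitate to average successive sweeps on the spread itself, because shearing would change its structure. These samples are Newtonian oils with nothing to melt or break down, so sweeps two and three should be fair repeats. Any viscosity difference between lots is part of what is being compared. Similar oils may well give overlapping curves, which would be a legitimate result.

I'll issue the method as it stands. Technicians should randomise all 27 runs and include the reference fluid each day. For each run, they clean the ball, fit three new pins from the same casting, load 1 mL of oil and equilibrate for five minutes at 37 °C. They then record three ascending sweeps from 0.01 to 500 mm/s at 1 N, discard the first and average the other two at each speed. The three aliquots are averaged into a lot curve, and the three lot curves into the supplier curve, which goes to quality assurance with the standard deviation between lots.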